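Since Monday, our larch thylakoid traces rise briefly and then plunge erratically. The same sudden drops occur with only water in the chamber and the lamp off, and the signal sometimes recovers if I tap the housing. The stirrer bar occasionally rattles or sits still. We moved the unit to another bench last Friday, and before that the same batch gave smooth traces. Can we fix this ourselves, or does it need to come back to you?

You can very likely fix this yourselves. Drops with water alone rule out the larch prep, and the rattling, stalling bar points to a stirring problem from the move. The electrode consumes oxygen, so the signal plunges whenever stirring stops and recovers when a tap frees the bar.

Run air-saturated water and watch the bar alongside the trace. If the drops coincide with stalls, level the unit, seat the chamber centrally on the stirrer and move it away from magnets or other stirrers. Clean the bar, check that the plunger is clear of it, and raise the speed gradually from low, staying below the point where it rattles. Replace the bar if it is worn or still skips.

If the signal drops while the bar spins smoothly, suspect a connection loosened in the move. Switch off, reseat the electrode and power leads, and make sure the contacts are dry and free of salt. Then gently flex each cable while recording. A jump identifies the lead or plug to replace. It is also worth trying the old bench and socket.

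If neither explains it, the membrane may have been disturbed or dried out over the weekend. Clean the electrode, fit a fresh membrane with new electrolyte and no trapped bubbles, and let it settle for 15 to 30 minutes.

Once water gives ten minutes of smooth trace, recalibrate at your final stirring speed and run a fresh aliquot. Repeat any measurements made since Monday.

It only needs to come back if a good, centred bar still stalls, or tapping still moves the signal despite steady stirring, sound leads and a new membrane. In that case, leave the housing closed and send us the serial number, a water trace and a short video of the bar.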